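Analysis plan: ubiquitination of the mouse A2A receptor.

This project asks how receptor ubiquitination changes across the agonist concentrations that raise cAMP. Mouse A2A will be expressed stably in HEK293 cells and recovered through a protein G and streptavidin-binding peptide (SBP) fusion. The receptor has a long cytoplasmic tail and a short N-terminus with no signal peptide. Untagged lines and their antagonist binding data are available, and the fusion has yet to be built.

We will fuse protein G, a TEV site and SBP to the N-terminus. Human A2A tolerates this placement, whereas the cassette on its long tail weakens agonist potency roughly twentyfold while sparing antagonist affinity. Binding therefore cannot qualify a line.

Because tolerance in the mouse receptor needs confirming, about three clones will undergo full CGS21680 cAMP titrations against untagged lines of similar Bmax. Ubiquitination will be analysed only where EC50(tagged)/EC50(untagged) is near one, within clonal variation, and maximum responses agree. Passing will not itself establish that ubiquitination is normal.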